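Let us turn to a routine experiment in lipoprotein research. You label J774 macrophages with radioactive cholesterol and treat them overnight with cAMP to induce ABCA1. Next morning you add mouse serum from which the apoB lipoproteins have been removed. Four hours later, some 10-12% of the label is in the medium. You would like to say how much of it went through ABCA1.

Most people would first credit ABCA1 with the bulk of it. After all, they induced the transporter, and it matters a great deal with human serum. For mouse serum, though, even a third is probably too generous. Your starting guess should be one percentage point, somewhere between zero and two. That is a tenth of what you measured.

Why so little? Mature HDL collects cholesterol mainly by other routes, which keeps the total high. Mice may also have less pre-beta HDL, the acceptor ABCA1 uses, although that explanation is untested. The range itself comes from a single laboratory, so check it.

To do that, put each serum on cells with and without cAMP, in triplicate or more. Express medium counts as a percentage of medium plus cell counts, and take off each condition's serum-free blank. Then subtract untreated from treated, and report all three numbers. You are looking for a narrow gap between two large values, so some gaps will come out negative. Average those in too, and let pilot scatter tell you how much replication you need.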